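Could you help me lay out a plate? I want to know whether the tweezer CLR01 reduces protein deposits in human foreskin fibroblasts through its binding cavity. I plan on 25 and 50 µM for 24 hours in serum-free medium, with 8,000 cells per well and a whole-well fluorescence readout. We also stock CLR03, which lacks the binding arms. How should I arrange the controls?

An analogue is a second compound, and removing one activity from a molecule doesn't remove all the others. Whenever a reference nudges the readout the same way as the treatment, the gap between them understates the effect. Immunologists meet this when they spread attractant evenly through a gel and its surroundings as a directionless control. Cells can still drift outward, possibly because the gel adsorbs attractant, and subtracting that drift discounts real migration.

Your version of the drift would be cell damage. Fewer healthy cells give less fluorescence, just as fewer deposits do, so you might dismiss a specific effect as nonspecific.

As it happens, limited evidence shows CLR03 lowering MTT viability above 16.7 µM in your conditions, while CLR01 is tolerated up to 50 µM. Titrate each first, with several doses between 15 and 50 µM, and count nuclei too. Give each its own ceiling at 90% of vehicle viability. Add matched pairs below both ceilings, probably 5 and 15 µM, and judge your 25 and 50 µM CLR01 wells against vehicle. If only those respond, report cavity dependence as untested.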